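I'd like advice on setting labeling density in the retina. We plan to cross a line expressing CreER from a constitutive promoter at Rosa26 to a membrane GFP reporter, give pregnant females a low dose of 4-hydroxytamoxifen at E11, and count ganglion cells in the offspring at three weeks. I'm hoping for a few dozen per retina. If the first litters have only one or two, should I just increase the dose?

Raising 4-hydroxytamoxifen (4HT) is the usual response, and its weakness is that it only helps when there is CreER for the drug to act on. It can waste a whole series in mice with rtTA and Tet-responsive CreER at Rosa26, where beginning doxycycline after about E5 leaves few or no ganglion cells labeled even at high 4HT doses.

Your CreER shares that locus but has a constitutive promoter. With no Tet control, there is no doxycycline window to miss, and your plan is sound.

Confirm that the pups carry both driver and reporter, and that the drug was properly dissolved and delivered. Then compare increasing doses within your approved range, keeping the injection at E11. Count GFP-positive cell bodies across several litters, and include vehicle-only litters to measure background recombination. If tolerated doses still give too few, try another injection age or a more sensitive reporter, recalibrating after either change.

Go ahead with the titration, and use the lowest dose that reliably gives your few dozen cells.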